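Dear colleague,

Enzymes keep working after we have turned our attention to the next step. When thawed, unfixed human brain is soaked in warm metal salts to reveal its neurons, it digests itself, probably before the stain gets in. The sparse picture reflects decay during staining, and working on ice preserves much more.

Similarly, a protein missing one end can break down during a long binding assay in cold cell extract, possibly through the protein-destroying proteasome. It then looks like a poor binder. Each procedure gives an unwanted reaction time to run, which brings me to your proposal.

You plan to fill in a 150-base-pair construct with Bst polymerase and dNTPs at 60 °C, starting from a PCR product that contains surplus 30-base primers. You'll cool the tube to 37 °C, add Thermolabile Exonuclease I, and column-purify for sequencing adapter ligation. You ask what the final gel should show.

Your digestion resembles the staining bath, with the intended treatment competing against an enzyme already present. Bst retains some activity at 37 °C, where primers pair more readily. I suspect you may see fading primers and a new band below the construct. Those dimers would resist digestion and could consume your adapters. Ice is no answer here, since the exonuclease needs warmth too.

Dpo4 can do exactly this after lesion bypass, which is why its reactions are digested directly only when primers are undetectable. For Bst, settle it by running a direct digest beside one freed of polymerase and dNTPs. Column-purify that portion immediately after fill-in, restore 1X ThermoPol, and use 0.5 µl of exonuclease per 100 µl for 4 minutes at 37 °C. Inactivate at 80 °C for 1 minute and repurify. That lane should show no newly formed dimers.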